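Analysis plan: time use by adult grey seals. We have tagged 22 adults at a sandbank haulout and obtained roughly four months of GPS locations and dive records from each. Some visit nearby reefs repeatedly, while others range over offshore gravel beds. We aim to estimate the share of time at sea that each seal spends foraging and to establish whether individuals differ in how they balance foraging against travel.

The central analysis will compare pooled hidden Markov models with one and two search states. With only one, loose searching around patches can be counted as transit, even when the fit converges with well-separated means. The loss varies among animals, so different search scales can resemble different budgets. A common correction cannot fix this, and separate fits would make states harder to compare.

1. We will regularise tracks to two-hour intervals. Intervals with diving for less than half the maximum possible time, and those in location gaps over six hours, will be fixed as two separate known states.

2. We will fit two and three movement states to all seals together, using gamma step lengths, wrapped Cauchy turning angles with mean zero, and 25 sets of plausible random starting values.

3. We will label the three states focused search, broad search and transit, by increasing step length and directional persistence.

4. We will plot the fitted distributions and map both classifications, looking for strongly overlapping step distributions and winding stretches called transit. The third state will stay if it confines transit to fast, directed movement, and go if it lacks a coherent pattern. BIC tends to favour extra states and will only guide us.

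5. We will check the transition matrix to see whether seals enter and leave focused search through broad search.

6. We will report each seal's focused, broad and total search beside its two-state estimate, stating which differences among seals survive the change of model.

7. Any habitat analysis will use two logistic mixed models with individual random intercepts, contrasting search with transit and focused with broad search. Then P(focused) = P(search) × P(focused | search).

Broad search may include slow travel or belong to a continuum, and resting near the sandbank may mimic search. Both search states will be called putative foraging unless accelerometers or video confirm feeding.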